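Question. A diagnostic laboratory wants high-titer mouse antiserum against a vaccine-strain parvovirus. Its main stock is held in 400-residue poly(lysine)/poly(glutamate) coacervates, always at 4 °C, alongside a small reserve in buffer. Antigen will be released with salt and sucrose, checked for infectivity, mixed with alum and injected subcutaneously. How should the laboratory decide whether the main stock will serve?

Model answer. Heat damage is no concern, since the stock stays refrigerated. What matters is that the storage material accompanies the antigen into its next use. Leftover carrier can occupy surfaces needed later, and a test of one function may miss interference with another.

Here the polypeptides might cover dominant epitopes while sparing receptor-binding sites, or compete for alum. The release solution might also disturb adsorption. None of these is proven, but approving the stock on infectivity risks a whole batch of weak serum.

The laboratory should expect less IgG than from free virus, even at full infectivity, and regard the polypeptides as likely interference. It should first immunize small groups with each stock at matched antigen and alum doses, titrate the sera against native antigen, and calculate the ratio of geometric mean titers, coacervate over free. The main stock is an adequate substitute only if the lower confidence bound exceeds a margin fixed beforehand.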